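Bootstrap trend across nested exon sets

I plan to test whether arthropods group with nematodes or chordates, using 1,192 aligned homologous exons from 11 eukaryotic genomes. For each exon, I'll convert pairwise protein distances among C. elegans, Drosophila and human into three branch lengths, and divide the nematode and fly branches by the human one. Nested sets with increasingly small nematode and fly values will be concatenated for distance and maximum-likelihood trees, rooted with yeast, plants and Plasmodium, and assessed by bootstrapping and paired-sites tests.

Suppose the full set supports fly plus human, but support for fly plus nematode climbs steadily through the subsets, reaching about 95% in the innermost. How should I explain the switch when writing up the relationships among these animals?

The tempting explanation is that the long C. elegans branch is attracted to the distant outgroups in the full set, and that filtering removes this artefact. That is plausible with such a fast nematode and such remote outgroups. However, the trend demonstrates it only if the filter is neutral among topologies.

Here the filter uses the same distances that build the trees. The nematode and fly branches sum to the nematode-fly distance, so making both small relative to the human branch selects exons in which those two resemble each other and human differs. This enriches sites where fly and nematode share a residue, including those where human matches the outgroups. It also depletes sites where fly and human agree against the nematode. These are the patterns that decide the tree, whether they arose through ancestry or chance. If the ratios fall well below one, human also becomes the long branch and can itself be drawn towards the root.

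The effect is unlikely to be negligible. An exon of roughly 50 residues may carry only five to ten changes per branch, giving sampling errors of roughly 30 to 45% before ratios are taken. Ranking 1,192 exons therefore selects substantially on chance patterns, and concatenation accumulates them in one direction. Bootstraps and paired-sites tests ignore that selection, and nested sets share data, so a smooth climb to 95% could occur under either history.

The write-up should say that the topology is sensitive to exon selection, and that reduced long-branch attraction and selection bias both predict the switch. Fly plus nematode agrees with the accepted Ecdysozoa grouping, but this trend does not independently establish it. Separating the explanations requires simulating exons on a fly-plus-human tree with realistic lengths and rates, then applying the identical filter to see how often the switch appears. Ranking exons by overall rate estimated without the three focal species would provide a less circular check.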